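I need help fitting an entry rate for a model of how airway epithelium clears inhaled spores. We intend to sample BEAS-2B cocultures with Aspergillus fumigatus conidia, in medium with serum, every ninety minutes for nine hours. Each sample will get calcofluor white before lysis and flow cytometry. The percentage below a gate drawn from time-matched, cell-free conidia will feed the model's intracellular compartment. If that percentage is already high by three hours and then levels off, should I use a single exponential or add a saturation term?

Settle the input before choosing an equation, because that curve would not describe entry. In this system most conidia are already calcofluor-negative at three hours, when imaging shows no uptake. By six to nine hours only a small minority of cell-associated conidia are inside. A time-matched gate still comes from spores without host cells, so either model would give a rate that is far too fast.

Build the time course from spore positions:

1. Start the cocultures with conidia already stained with calcofluor.
2. Wash and fix at each sampling time, then mark the cell membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin.
3. Record confocal z-stacks spanning whole cells, and assign a spore to the intracellular compartment only when the cell boundary surrounds it in three dimensions.
4. Divide by the total of attached and internal spores, and define the model's output to match, since many added spores are lost in washing.

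Do not rescale the flow curve to the images. The two count different populations, so their gap supplies no correction factor. Choose your equation from the imaged time course and fit the rate to that.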